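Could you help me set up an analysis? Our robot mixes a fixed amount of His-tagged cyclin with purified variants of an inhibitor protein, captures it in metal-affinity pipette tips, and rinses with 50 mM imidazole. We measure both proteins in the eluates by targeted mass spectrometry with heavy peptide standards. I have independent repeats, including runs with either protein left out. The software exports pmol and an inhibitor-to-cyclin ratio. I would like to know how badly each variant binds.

Start from the pmol columns. An inhibitor that binds could keep more cyclin in the tip during rinsing, so the exported ratio could hide part of a variant's defect. Heavy standards cannot correct that.

Subtract each inhibitor's no-cyclin background, then calculate net variant / net wild type at matching doses. Graph eluted cyclin separately, including the no-inhibitor runs.

I cannot predict whether your pair behaves this way, so let that graph decide. Divide by eluted cyclin only if repeats show it is unaffected by inhibitor. Either way, the comparison is semiquantitative.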